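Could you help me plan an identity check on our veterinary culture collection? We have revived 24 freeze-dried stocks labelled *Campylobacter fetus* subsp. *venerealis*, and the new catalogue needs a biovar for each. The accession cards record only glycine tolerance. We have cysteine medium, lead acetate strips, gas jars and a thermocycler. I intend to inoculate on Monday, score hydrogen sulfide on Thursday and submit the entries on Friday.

Keep the cultures until Saturday. About a fifth of biovar intermedius isolates leave the strip white at 72 hours, so Thursday's scores could put slow producers into your catalogue as biovar venerealis. Most of them show by day five.

1. Verify the labels by PCR, requiring both nahE and ISCfe1. Subspecies *fetus* usually makes H₂S too, and *C. hyointestinalis* can carry ISCfe1. Choose primers for the ISC2 region, or, if you use the 2007 primers, retest nahE-positive, ISCfe1-negative stocks with ISC2. Compare the cards with these results, since 1% glycine tolerance can misidentify either subspecies.
2. Incubate each stock in cysteine medium with a strip, microaerobically at 37 °C, for five days. Seal the jar and include uninoculated medium, because contamination could resemble a late reaction. Add a known strain of each biovar if you can.
3. Read on Thursday and Saturday. Blackening on either day means intermedius. Enter Thursday's white strips as pending, however good the growth.
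4. Test Saturday's negatives with the published L-cysteine transporter PCR. Intermedius gives 714 bp, while venerealis, whose transporter is partly deleted, gives 310 bp. If Friday's deadline is fixed, this PCR can replace the wait.
5. List the method and incubation time in each entry. A five-day negative without PCR is presumptive biovar venerealis. For a white strip with a 714 bp product, favour intermedius and record both findings. Sequencing can check whether the transporter is complete, although a complete one does not guarantee detectable H₂S.

Assuming no false positives, the chance that a negative stock is intermedius is pm/(pm + 1 − p), where p is the intermedius proportion and m is the miss rate. If half your stocks are intermedius, roughly one Thursday negative in six would be mislabelled.

Support for the five-day reading is limited and does not cover other media or longer incubation, so estimate p and m by comparing both of your readings with PCR.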